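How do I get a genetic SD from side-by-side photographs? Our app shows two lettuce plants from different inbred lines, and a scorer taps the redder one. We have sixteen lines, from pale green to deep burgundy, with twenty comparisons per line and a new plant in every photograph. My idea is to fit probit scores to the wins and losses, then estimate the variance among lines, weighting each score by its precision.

A paired choice is a ranking of two, and it conveys distance only when the outcome sometimes flips. Your burgundy lines could be three or ten residual SDs above the rest and win equally reliably. Their scores, like those of the greenest lines, get vast variances or fail to be finite. Precision weighting then leaves mostly the middling lines, pulling genetic SD downward.

Fit P(i beats j) = Φ((mi − mj)/√2), with one mean fixed at zero. Choose quasi-variances q to minimize the summed squares of log(qi + qj) − log Var(mi − mj), and graph them against m. Sharply climbing ends warn that REML with weights 1/q will underestimate the spread.

The remedy is more comparisons with all lines retained. For rankings of three, about 30 replicates per line are generally enough when the genetic-to-residual SD ratio is under two, and over 100 may be required above it. Pairs tell you less, so don't assume those counts transfer. Draw normal line effects at and above your estimated SD, add unit-variance noise, pick winners and repeat the whole analysis. Increase replication until bias and failed fits are acceptable, or settle for ordering the lines.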